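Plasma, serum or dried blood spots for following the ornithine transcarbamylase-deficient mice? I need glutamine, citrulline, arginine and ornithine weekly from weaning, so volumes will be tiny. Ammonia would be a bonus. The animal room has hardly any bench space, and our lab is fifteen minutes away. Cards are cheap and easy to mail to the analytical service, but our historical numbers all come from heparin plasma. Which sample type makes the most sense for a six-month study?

I'd stay with lithium heparin plasma, which matches your historical data, but make room for a mini centrifuge and dry ice, even on a cart. Mouse blood can lose much of its arginine to ornithine even on ice, probably through arginase.

- Take about 30 µL from the saphenous or tail vein, giving 12 to 15 µL of plasma. Keep weekly collections below roughly 5 µL per gram, within your approved protocol, so take less from runts.
- Spin each tube immediately, at 2,000 g for 10 minutes, and quick-freeze the plasma. Note the time to freezing and any hemolysis, which can lower arginine and raise ornithine.
- Store at −80 °C to protect glutamine, and ship batches on dry ice with a pooled control. Have the service deproteinize promptly on thawing.
- Bleed at the same time of day, without prolonged fasting, which can trigger hyperammonemia in these mice.

How fast arginine falls is uncertain, so before carrying blood to your lab, split samples from several adults per genotype and compare immediate spinning with your longest delay.

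Confirm the service's minimum volume first. Many LC-MS/MS methods manage with 5 to 10 µL, but if yours needs more, bleed every two weeks until the mice grow.

Cards are the fallback if prompt spinning or frozen shipping proves impossible. They suit citrulline better than your other three analytes, and you'd need about 20 paired samples to relate them to plasma. Serum is the worst choice, because amino acids change during clotting.

Save ammonia for larger or terminal bleeds, using promptly separated, chilled EDTA plasma assayed within the hour. It can't be measured reliably from cards.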